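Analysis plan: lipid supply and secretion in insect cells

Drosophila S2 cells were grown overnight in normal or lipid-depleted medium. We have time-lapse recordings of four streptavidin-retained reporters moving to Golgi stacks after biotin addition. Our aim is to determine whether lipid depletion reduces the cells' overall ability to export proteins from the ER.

The four reporters will count as one line of evidence, because depletion could slow their shared biotin-dependent release. We will add an aggregating mutant FKBP cargo, freed by synthetic ligand in each culture's own medium, and a natively tagged ERGIC-53 homologue requiring no trigger. Both need validating in these cells.

We will calculate depleted-to-control ratios separately for arrival half-times and for initial accumulation slopes in new endogenous puncta. Concluding that export falls overall requires slowing with both triggers and without one. Otherwise, we will restrict the claim to the affected cargoes or assay.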